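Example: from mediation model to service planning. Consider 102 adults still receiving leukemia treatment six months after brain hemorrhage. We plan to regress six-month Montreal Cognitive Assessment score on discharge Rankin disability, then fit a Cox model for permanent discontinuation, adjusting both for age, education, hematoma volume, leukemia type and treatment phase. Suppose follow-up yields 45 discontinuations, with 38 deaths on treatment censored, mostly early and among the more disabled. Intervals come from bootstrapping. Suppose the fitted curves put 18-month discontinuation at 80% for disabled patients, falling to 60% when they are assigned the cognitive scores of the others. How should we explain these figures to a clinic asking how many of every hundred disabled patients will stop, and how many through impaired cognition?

Let's put the counts on the board. Of 102 patients, 45 stopped, 38 died on treatment and 19 remained on treatment when last seen. So about 44% were observed to stop. Disabled patients may stop more often, but they also account for most of the deaths, so how would we reach 80%?

We get there by censoring deaths. That is legitimate for estimating the rate of stopping among those alive and on treatment. When we turn that rate into a curve, however, we treat the dead as if they could still stop later. The 80% and 60% then describe a hypothetical world without deaths on treatment, and even that reading assumes those who died would have behaved like comparable survivors. Bootstrapping doesn't repair this.

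With a few late deaths, the distortion would be small. Ours are numerous, early and concentrated in the group we care about. As a rough illustration, if 40 of every hundred disabled patients die before much stopping occurs, we have 60 left. Applying 80% gives 48 who stop, applying 60% gives 36, and the gap shrinks from 20 to 12. The real figures depend on the timing of both events.

We also have to be careful with the word "through". The gap is a modelled effect of shifting cognitive scores, which is causal only if we have controlled the shared causes of cognition and stopping. Residual frailty could plausibly contribute, and better cognition might go with fewer deaths, leaving more people able to stop.

We should not tell the clinic that 80 will stop, 20 of them through cognition. The first figure is substantially too high, and the second probably is too. We should estimate 18-month cumulative incidence with death as a competing event, using Aalen–Johansen for the disabled group, then combine cause-specific models for stopping and death under both cognitive distributions. That lets us report how many per hundred stop, die on treatment or continue, along with the estimated change under better cognition.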